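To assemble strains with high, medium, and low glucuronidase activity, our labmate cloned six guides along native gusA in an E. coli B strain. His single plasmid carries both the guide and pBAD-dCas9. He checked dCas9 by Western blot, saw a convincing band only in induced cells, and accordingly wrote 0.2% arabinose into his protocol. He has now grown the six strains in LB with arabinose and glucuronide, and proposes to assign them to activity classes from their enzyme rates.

The blot has led him to the wrong default. Silencing one chromosomal locus takes little dCas9, and the barely visible amount leaking from uninduced pBAD can deliver knockdown on the order of 100-fold. Full induction also has a cost, because 0.2% arabinose can depress gusA regardless of the guide, with catabolite repression the likely cause. His high, medium, and low strains could all land in the low class. Adding an arabinose-treated control would expose this without spreading them apart again.

I recommend regrowing all six in LB containing antibiotic and 1 mM p-nitrophenyl glucuronide, with arabinose omitted. He also needs no-guide cultures with and without the glucuronide. After three hours at 37°C, he should assay washed, permeabilized cells and normalize the slopes to OD600.

The two controls should sit about two orders of magnitude apart, with his best guide near the lower one. This check matters because leakiness differs between plasmids. If it passes, he can assign classes directly. Arabinose comes back only if all six repress poorly, starting at trace doses that spare the control.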